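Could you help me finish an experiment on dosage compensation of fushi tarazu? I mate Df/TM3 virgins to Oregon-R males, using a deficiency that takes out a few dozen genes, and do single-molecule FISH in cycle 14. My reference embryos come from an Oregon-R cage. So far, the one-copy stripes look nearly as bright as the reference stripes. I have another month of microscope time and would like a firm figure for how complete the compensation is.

Spend that month on both cross directions. Your Df/TM3 females may make altered eggs that boost even a zygotic gene, so those bright stripes could overstate compensation however many you image.

Set up three cages together: Oregon-R females with Df/TM3 males, your present cross, and Oregon-R alone. For each deficiency cross, divide mean one-copy signal by the reference mean to obtain R. Compensation is 2R − 1. Take your headline figure from the cage with deficiency fathers, because its mothers match your reference, and report the other alongside it.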